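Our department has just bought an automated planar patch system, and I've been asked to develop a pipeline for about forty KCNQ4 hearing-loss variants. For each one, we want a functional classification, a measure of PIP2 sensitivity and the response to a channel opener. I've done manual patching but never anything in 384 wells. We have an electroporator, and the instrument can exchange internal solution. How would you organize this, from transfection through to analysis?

I'd use transiently electroporated CHO cells, which have little endogenous potassium current, and first optimize with wild type, empty vector and dominant-negative G285S. Put sequence-verified variants in one fluorescent reporter backbone, and include several known benign and pathogenic controls. Test each alone and 1:1 with wild type carrying a second colour, keeping total DNA constant, since most KCNQ4 deafness is dominant. Half-dose wild type plus empty vector is your benchmark for dominant negativity. At about 48 hours, check expression by flow cytometry, aiming above 70% because the instrument patches blindly. Freezing aliquots then separates transfection from recording days.

Start with single-hole chips, 24 to 32 wells per condition, wild type and mock on every plate, and three independent transfections. Multi-hole chips help if expression is patchy. From −80 mV, apply 1 to 2 s steps from −100 to +40 mV with a fixed tail step. Repeat in 10 µM retigabine, or ML213, then finish with a blocker. KCNQ4 is relatively insensitive to XE991, so establish the concentration needed on wild type. Fluoride internals and high-calcium seal enhancers can alter the current, so wash out the enhancer and include vehicle time controls.

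Measure PIP2 sensitivity on separate plates. I'd coexpress Dr-VSP, apply progressively longer pulses to +100 mV, and measure current loss and recovery, with MgATP inside and inactive VSP as the control. Report these as kinetics, since a variant that exchanges PIP2 slowly could resist depletion yet need more PIP2. Whether KCNQ4 variants do this is uncertain, so also measure current density at +40 mV with and without PIP5K to raise PIP2, keeping channel DNA constant. Low basal current that rises to match wild type with PIP5K suggests a higher requirement, even with slow VSP decay. List partial rescues separately, since conduction, coupling or trafficking may be at fault. Internal exchange with roughly 3 to 100 µM diC8-PIP2 tests rescue more directly, but it is slow and expensive, so reserve it for a shortlist. All three give apparent sensitivity only.

Fix quality criteria beforehand, such as seals above 500 MΩ and series resistance below 10 MΩ, and never exclude cells for small currents, which would discard your nulls. Normalize to same-plate wild type and treat transfection as the replicate. Classify current density, activation midpoint and kinetics against the benign range, and report opener rescue as a fraction of untreated wild-type current near −40 mV. Confirm borderline variants manually, and surface-label nulls to separate trafficking from gating defects.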